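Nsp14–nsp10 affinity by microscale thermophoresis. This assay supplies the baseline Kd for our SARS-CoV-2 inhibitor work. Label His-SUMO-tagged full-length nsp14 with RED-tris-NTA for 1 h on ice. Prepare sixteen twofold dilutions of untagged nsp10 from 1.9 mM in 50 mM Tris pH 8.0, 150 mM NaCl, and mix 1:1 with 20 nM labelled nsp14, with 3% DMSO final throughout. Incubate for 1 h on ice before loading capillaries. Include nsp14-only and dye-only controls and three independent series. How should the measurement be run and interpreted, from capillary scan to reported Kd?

After mixing, nsp14 is at 10 nM and nsp10 runs from 950 µM to about 29 nM. This brackets a micromolar interaction well, with negligible ligand depletion. Samples should be spun, brought to a fixed instrument temperature and scanned. Peaks should be smooth and symmetrical, with fluorescence constant to within roughly 10%. Shoulders or lost signal suggest adsorption, which is plausible at 10 nM without detergent and is usually cured by 0.05% Tween-20 throughout or coated capillaries.

The main interpretive risk lies at the top of the series, where nsp10 reaches roughly 14 mg/mL. Viscosity, aggregation or interference with the noncovalent dye could change the signal there, and dye alone would not reveal it. Titrating nsp10 against labelled His-SUMO would. These effects would matter if the transition appeared only at hundreds of micromolar, but a low-micromolar curve would plateau well before that, making serious distortion unlikely.

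The assay should therefore give a usable baseline. Record traces at the lowest MST power giving a clear response, reject irregular traces that indicate aggregation, and use one early analysis window throughout. Plot normalised fluorescence against final nsp10 concentration and fit a 1:1 mass-action model with nsp14 fixed at 10 nM. Both plateaus should be visible, and omitting the top two or three points should barely move the fit. Fit each series separately and report the mean Kd and standard deviation for tagged nsp14, stating the buffer, temperature and 3% DMSO, and keep those conditions for the inhibitor work.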